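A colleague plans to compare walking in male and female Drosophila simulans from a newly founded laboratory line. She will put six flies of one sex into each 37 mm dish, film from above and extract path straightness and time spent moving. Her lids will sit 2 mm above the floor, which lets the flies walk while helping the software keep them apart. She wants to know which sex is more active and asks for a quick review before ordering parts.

Every track records how a fly behaves in a particular enclosure, headroom included. Young, mated w1118 D. melanogaster in single-sex sixes walk less straight and spend more time moving in the centre at 2 mm than at 3 mm. Measured against normal variation, female locomotion shifts about one and a half times as much as male locomotion, so identical dishes can still alter a sex difference. Whether D. simulans responds alike is unknown, but tidier tracking is a poor reason to take that risk.

She should order parts giving 3 mm of internal height for both sexes. She can then average each metric over the six flies and count each video once. Exchanging two flies' labels leaves that average largely intact, although she gives up individual results. Any measure of who meets whom needs a spot-check against the footage.

She should also report the outer 3 mm ring separately from the centre, since pooling them can conceal changes in males' central movement and spacing. With those revisions, I would approve the plan.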